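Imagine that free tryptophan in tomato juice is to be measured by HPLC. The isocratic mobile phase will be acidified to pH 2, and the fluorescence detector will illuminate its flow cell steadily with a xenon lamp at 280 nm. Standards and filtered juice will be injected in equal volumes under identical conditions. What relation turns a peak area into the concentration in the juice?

Begin with a dilute band passing through the cell. It absorbs light in proportion to its concentration c(t), so the signal is F(t) = kIεΦc(t). Here k is an instrument constant, I is lamp intensity, ε is the absorption coefficient and Φ is the fluorescence yield.

Can Φ be treated as constant? Brightness does vary with pulse width when barely buffered tryptophan near pH 2 receives 290 nm pulses at roughly 40–90 kW/cm². It then climbs over 0.5–10 µs, potentially masking triplet relaxation, and 40 mM HEPES is added to suppress this. This detector, however, uses steady lamplight and scans no pulse widths. Standards and samples also elute in the same solvent, so they share one Φ.

Integrating over the peak at flow rate Q gives the area A = kIεΦn/Q, where n is the amount injected. With equal injection volumes, everything except concentration cancels:

c(juice) = D × c(standard) × A(sample)/A(standard),

where D is the dilution factor. Confirm that the peak is resolved and that the standards bracket it on a straight line. Then use this ordinary calibration, with the mobile phase unchanged.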